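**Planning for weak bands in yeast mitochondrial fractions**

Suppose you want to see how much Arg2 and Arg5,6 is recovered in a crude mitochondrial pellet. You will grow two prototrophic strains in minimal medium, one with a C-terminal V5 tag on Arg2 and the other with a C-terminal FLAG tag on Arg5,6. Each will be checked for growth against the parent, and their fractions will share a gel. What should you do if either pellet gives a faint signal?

Treat this as an ordinary recovery or detection problem. Tagging these enzymes can make budding yeast dependent on added arginine, but that defect arises when both genes are tagged in one strain. Each of your strains has one tagged enzyme and an untouched partner. Comparing each with the parent is the appropriate growth check, and sharing a gel introduces no further concern.

Work through the preparation in order.

1. **Look at whole cells.** Blot a rapid denaturing extract beside one from the untagged parent. A clear, specific band tells you that the protein is present before fractionation.

2. **If that band is missing, check detection.** Stain the membrane to confirm transfer, and include a known V5 or FLAG protein. If that control works, sequence the tagging junction to confirm the reading frame.

3. **Account for every fraction.** Load equal cell equivalents of homogenate, low-speed pellet, mitochondrial pellet and final supernatant. Probe for the tag, a mitochondrial matrix marker and a cytosolic marker such as Pgk1.

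4. **If the signal stays in the low-speed pellet, improve breakage.** Unbroken cells sediment there. Check wall digestion before homogenising, and extend it if needed.

5. **If the tag and matrix marker appear in the supernatant, handle more gently.** The mitochondria have probably ruptured. Check the sorbitol concentration and use fewer homogeniser strokes.

6. **If signal disappears during preparation, limit proteolysis.** Add fresh inhibitors, keep the homogenate cold and shorten the time before denaturation.

7. **If recovery is good but the band is faint, increase sensitivity.** Load more material or titrate the antibody, staying within the linear range. Judge each protein against its own input, since the two antibodies give different signal strengths.

Keep both strains and the unsupplemented medium, correct the step at which signal is lost, and repeat the fractionation.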